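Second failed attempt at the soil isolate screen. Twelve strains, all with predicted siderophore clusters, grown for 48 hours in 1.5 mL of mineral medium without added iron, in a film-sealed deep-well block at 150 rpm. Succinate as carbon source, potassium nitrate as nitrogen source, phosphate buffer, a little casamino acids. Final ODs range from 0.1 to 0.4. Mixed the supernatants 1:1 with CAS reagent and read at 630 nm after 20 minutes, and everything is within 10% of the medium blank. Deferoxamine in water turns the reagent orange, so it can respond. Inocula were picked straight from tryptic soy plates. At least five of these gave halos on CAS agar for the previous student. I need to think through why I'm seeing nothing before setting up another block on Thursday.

My best bet is that the block is short of oxygen, though I also haven't shown that CAS works in my medium. In order, I should consider these:

1. A sealed 1.5 mL well barely mixes at 150 rpm. Strict aerobes will stall, and others may respire the nitrate and make little siderophore. I'll use 0.5 mL under a breathable seal, at 300 rpm on a wide orbit or about 800 rpm on a plate shaker.
2. The medium may be masking the signal. Phosphate strips iron from CAS, so my blank could already be partly bleached, which deferoxamine in water wouldn't reveal. If so, I'll buffer with 50 mM PIPES at pH 6.8 and cut phosphate to about 1 to 2 mM. I'll check spent medium pH too, since growth on succinate and nitrate raises it.
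3. Iron from the tryptic soy inocula or casamino acids may be repressing production. I'll preculture in low-iron medium, wash twice, start at OD 0.02, and use Chelex-treated casamino acids and plasticware.
4. Twenty minutes may be too short, particularly for hydroxamates. I'll add sulfosalicylic acid shuttle solution and read again at one, three and six hours.

Before Thursday, I can test the assay in an afternoon with 0 to 100 µM deferoxamine in water, fresh medium and spent supernatant. A paler blank or flatter curve than in water means interference. I'll also start two of the halo producers, each as 10 mL in a 125 mL plastic flask and in a sealed well, using both washed and directly picked inocula. Signal only in flasks points to aeration, while signal only from washed cells points to carryover.

Thursday's block should include a known producer, uninoculated medium, and each strain with 50 µM iron as a repressed control, sampled at 24, 48 and 72 hours. If it stays negative, I'll retest all twelve on CAS agar and try glucose or glycerol with ammonium for the poor growers.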